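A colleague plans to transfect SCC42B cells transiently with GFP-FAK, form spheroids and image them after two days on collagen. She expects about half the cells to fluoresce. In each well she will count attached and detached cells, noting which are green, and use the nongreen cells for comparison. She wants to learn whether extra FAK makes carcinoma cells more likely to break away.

Most people would start with that same-well comparison, but here it reverses the answer. GFP-FAK transfection promotes shedding, yet mostly nongreen cells leave, so the construct appears to hold cells in place.

She should grow separate GFP-only spheroids of matching size and transfection efficiency. For all cells, green cells and nongreen cells, she should calculate the fraction detached and subtract the corresponding control fraction, once per independent transfection. I recommend proceeding with those cultures added, reporting the overall difference first and then which cells account for it.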